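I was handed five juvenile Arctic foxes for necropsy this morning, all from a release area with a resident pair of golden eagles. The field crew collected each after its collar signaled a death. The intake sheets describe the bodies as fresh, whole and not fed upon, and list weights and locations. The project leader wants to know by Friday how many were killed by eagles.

Killing wounds can only be read while the tissue that holds them remains. When eagles and ravens have stripped a fox, a count based on bleeding wounds runs low, and feathers bitten from the attacker and left in the mouth may be the only clue. I would then need a separate tally of probable kills.

These five are whole, though, and nothing has fed on them. Any talon wounds will still be there, and fresh tissue should show hemorrhage clearly. An ordinary necropsy will answer the question.

I will do my usual external examination, swab any wounds and skin each body, since thick fur hides small holes. Talon punctures with bleeding around them will count as an eagle kill. Paired canine marks with crushing and bleeding will point to a mammal. I will then examine the organs and fat stores, and pursue disease or starvation where there is no trauma. On Friday I can report the count from the wounds as it stands, with no allowance for evidence lost to feeding.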